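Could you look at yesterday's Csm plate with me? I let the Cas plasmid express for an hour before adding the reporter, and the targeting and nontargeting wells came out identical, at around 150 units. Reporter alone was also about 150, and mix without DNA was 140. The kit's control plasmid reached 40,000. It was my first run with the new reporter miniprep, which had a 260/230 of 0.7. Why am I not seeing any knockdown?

Your reporter isn't expressing, so there was no signal to knock down. At 150 against a blank of 140, it is at background even on its own. The control at 40,000 shows that the mix and reader work, and Csm remains untested.

The new miniprep is the likeliest culprit. A 260/230 of 0.7 suggests carryover such as guanidine, which inhibits extracts. Put it through a PCR cleanup column, wash twice, spin dry and elute in nuclease-free water, aiming for a ratio near 2. This also helps remove RNase A from the miniprep buffer. Requantify by Qubit if you can.

Before repeating the plate, run the old prep, cleaned prep, kit control, and kit control spiked with yesterday's volume of old prep, plus a blank. If the spike kills the control, the prep is inhibitory, and a midiprep followed by cleanup is your fallback.

If the spiked control stays bright and the cleaned reporter stays dark, check the plasmid on a gel and sequence it. Look at its promoter today, since T7 needs T7 RNA polymerase, and confirm that your reader settings suit its fluorophore.

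Once it glows, titrate from 0.1 to 2 nM and repeat the Csm comparison at the lowest dose giving a few thousand units. This time add all the plasmids together, since a head start can erase Csm knockdown, though one hour may be too short to matter.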